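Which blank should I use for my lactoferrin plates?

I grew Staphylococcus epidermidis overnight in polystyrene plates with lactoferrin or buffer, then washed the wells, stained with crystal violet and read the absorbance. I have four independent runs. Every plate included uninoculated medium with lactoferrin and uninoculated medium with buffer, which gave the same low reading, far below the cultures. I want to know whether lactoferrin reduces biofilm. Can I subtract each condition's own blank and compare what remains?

Best answer: Yes, go ahead. Matched blanks cause trouble when a protein raises staining in sterile wells by more than it does in cultures, because subtracting that background removes too much and can imitate inhibition. Your uninoculated wells read the same with and without lactoferrin, so there is no extra protein background to oversubtract, and either blank will give the same answer. Average the replicate wells, subtract each condition's blank, and compare lactoferrin with buffer using the four runs as paired observations.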